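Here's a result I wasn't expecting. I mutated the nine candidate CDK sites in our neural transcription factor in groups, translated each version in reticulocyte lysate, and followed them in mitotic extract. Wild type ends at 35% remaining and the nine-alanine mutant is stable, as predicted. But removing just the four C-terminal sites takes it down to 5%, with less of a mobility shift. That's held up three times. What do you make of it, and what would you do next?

My best bet is that phosphorylation does two opposing jobs: some of the other five sites promote destruction, while the C-terminal ones protect, perhaps by masking the degron or recruiting a partner. The smaller shift fits with simply having fewer phosphates. Alternatively, those four sites compete for kinase, or the alanines themselves disturb folding or binding.

I'd next compare wild type, the four-site mutant, the complementary five-site mutant and the nine-alanine mutant in mitotic and interphase extract, sampling closely over the first 30 minutes. The model predicts that the five-site mutant is stable and the four-site mutant disappears only in mitosis. Loss in interphase too would suggest a structural effect, although the stable nine-alanine mutant already argues against simple misfolding. Quantify after phosphatase treatment so that smearing doesn't bias the comparison.

Watch the shape of the curves. If wild type starts falling just as fast but plateaus as a highly shifted band, that suggests a protected pool, whereas a uniformly slower decay fits either partial protection or competition.

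Reticulocyte kinases can enlarge such a pool by giving the protein a head start towards hyperphosphorylation. To check, treat some wild type and four-site translation with alkaline phosphatase beads for 30 minutes at 37°C, remove the beads on a desalting spin column, and assay beside untreated portions. If the gap narrows, part of your 35% reflects the lysate, and the protection may matter less in cells.

Then restore the four sites individually to find which matter. Aspartate or glutamate versions are worth trying, but only protection would be informative, since they often mimic phosphate poorly. If this is a bHLH factor, also add its E protein partner, since dimerisation can change stability.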